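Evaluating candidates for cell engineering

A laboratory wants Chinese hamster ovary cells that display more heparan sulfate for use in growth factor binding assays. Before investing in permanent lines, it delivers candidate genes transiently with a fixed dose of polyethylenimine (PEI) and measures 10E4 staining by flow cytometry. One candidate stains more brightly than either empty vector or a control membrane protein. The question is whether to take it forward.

This ranking cannot settle the choice. PEI promotes uptake of surface heparan sulfate, leaving the controls depleted, and a candidate that resists the depletion looks brighter without raising resting levels. Equal dosing does not remove that interaction.

Deliver all three plasmids by Lipofectamine and by PEI, keeping one culture untreated. Verify that lipid with empty vector matches untreated cells and that the candidate's surface expression is comparable between reagents. Advance it if staining surpasses the controls and untreated cells with both. Recovery toward untreated levels with PEI alone suggests protection, which would not deliver the desired line.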